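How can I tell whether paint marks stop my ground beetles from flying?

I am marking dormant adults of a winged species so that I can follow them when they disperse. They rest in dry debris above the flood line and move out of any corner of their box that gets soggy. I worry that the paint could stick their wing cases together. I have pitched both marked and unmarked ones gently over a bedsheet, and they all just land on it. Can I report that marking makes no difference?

Put them on a wet earthen tile surrounded by water, and compare takeoffs from there. Your unmarked controls never flew, so your comparison had no way to reveal harm. Dormant beetles can be perfectly airworthy and still do nothing when pitched. Yours evidently want to stay dry, and you can use that.

Center the tile in a plastic tray and fill until it is half covered. The exposed part should be wet, with no bridge to the sides, or they will simply walk out. Run about 20 randomly picked unmarked beetles first, and choose a time limit well past the last departure. Then test fresh marked and unmarked beetles under identical conditions, one at a time so they cannot trigger each other. Give the number flying over the number tested for each group, with water entries listed apart.

Watch that first run closely. The technique is known from one tropical darkling beetle, and some ground beetles cross water readily. If yours swim away or never lift off, try a different escape stimulus and check active adults too. You will be measuring takeoff only, so effects on flight distance remain open.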